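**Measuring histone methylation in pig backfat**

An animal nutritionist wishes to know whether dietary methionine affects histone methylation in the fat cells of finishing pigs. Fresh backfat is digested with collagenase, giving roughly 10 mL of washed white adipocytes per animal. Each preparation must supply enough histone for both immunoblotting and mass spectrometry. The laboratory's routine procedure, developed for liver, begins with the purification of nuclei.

A purification step must remove enough contamination to justify its losses. Liver cells are rich in cytoplasmic protein, but white adipocytes have only a thin rim of it. Collecting their nuclei may sacrifice half to two-thirds of the obtainable histone for little benefit. The better course is to acidify the whole cell and deal with the fat afterwards.

Drained cells are immediately given five Dounce strokes in 0.33 M H₂SO₄, with one packed-cell volume as a trial amount. Ten minutes at 250 × g floats the oil, which is removed. Everything beneath it, including the sediment, is mixed and rotated for 2 hours at 4°C. The mixture is cleared in the cold at 100,000 × g for 60 minutes, and the supernatant is precipitated with 25% trichloroacetic acid.

Because acid precipitates most nonbasic proteins, histones should account for about two-thirds of Coomassie staining, although comigrating proteins can inflate that estimate. These expectations rest on limited experience with human cells. For pigs, recovery should be confirmed by blotting H3 and H2B in matched cell equivalents of extract and starting material.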